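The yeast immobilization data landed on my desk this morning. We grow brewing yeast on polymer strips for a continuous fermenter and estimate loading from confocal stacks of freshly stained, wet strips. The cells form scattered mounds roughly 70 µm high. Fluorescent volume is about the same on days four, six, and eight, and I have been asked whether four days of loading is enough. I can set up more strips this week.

I should pair imaging with cell counts before approving four days. Even scattered mounds may stain only around their edges, hiding further growth from a voxel total. I will inspect XZ and YZ sections of the biggest ones from each day, then split new strips between imaging and counting thoroughly dispersed cells per area. If counts climb while cores stay dark, counts will set the loading time, and fluorescent volume becomes a lower bound. I do not know that our yeast behaves this way, so solid mounds and steady counts would support day four.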